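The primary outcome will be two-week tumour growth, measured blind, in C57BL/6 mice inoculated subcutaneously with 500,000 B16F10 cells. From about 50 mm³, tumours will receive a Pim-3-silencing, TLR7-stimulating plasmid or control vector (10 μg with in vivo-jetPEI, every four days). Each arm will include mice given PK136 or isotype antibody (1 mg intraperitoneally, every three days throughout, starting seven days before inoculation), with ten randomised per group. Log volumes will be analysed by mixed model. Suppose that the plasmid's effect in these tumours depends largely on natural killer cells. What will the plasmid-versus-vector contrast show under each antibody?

The expected result is that the plasmid slows growth relative to vector in isotype-treated mice, and that this advantage largely disappears under PK136.

That pattern could fail if natural killer cells escaped depletion or recovered during treatment, leaving the plasmid effective under both antibodies. However, C57BL/6 mice express NK1.1, the target of PK136, and 1 mg is several times a usual depleting dose. Starting a week before inoculation and repeating every three days leaves little opportunity for recovery. Depletion may itself accelerate B16F10 growth, but each plasmid group is compared with vector under the same antibody, so that shift is accounted for.

The expectation therefore holds. Under isotype, log volume will rise more slowly with plasmid than with vector. Under PK136, the two curves will lie close together, probably both rising at least as fast as the isotype-plus-vector curve, with any small remaining benefit compatible with direct Pim-3 silencing or other immune effectors. We will test this loss of effect through the plasmid-by-antibody-by-time interaction and report both contrasts with confidence intervals.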